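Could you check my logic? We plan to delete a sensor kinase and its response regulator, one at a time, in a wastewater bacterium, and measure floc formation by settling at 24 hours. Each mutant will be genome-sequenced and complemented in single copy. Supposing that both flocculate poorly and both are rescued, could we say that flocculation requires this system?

Most referees would ask about secondary mutations, which your sequencing and rescue cover. But you would be judging life without a device from cells that still contain some of it, and debris can spoil what would otherwise work. A shortened RNA, for instance, can misfold while a still shorter one folds properly, probably because dangling strands find wrong partners.

Your dangling strand is whichever protein remains. It might upset flocculation through cross-talk, though that mechanism is unproven, and you would credit the system with a job it doesn't do.

You could say only that losing either gene impairs flocculation. Two singles can agree while the double is normal, and rescue fits both readings because it re-pairs the remaining protein. Make an unmarked, in-frame double and test it alongside the others. If it settles poorly and recovers with both genes at near-native expression, you can make the stronger claim.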